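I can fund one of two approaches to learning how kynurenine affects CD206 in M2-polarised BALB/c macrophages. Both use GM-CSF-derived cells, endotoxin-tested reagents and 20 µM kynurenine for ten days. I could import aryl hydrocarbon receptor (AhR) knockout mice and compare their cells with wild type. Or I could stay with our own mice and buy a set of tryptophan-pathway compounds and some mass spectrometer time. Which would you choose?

People will ask about endotoxin in any macrophage experiment, but your tested reagents cover that.

I would look at the gap between dosing and measurement, during which living cells have charge of a molecule they can alter. In any such experiment, the identity of the signal is open until you have tested it. Deleting a receptor addresses one candidate sensor and leaves that earlier question unanswered.

Macrophages have the enzymes to take kynurenine to quinolinate. If the knockout still responds, you will have spent the budget without finding the route. If it responds less, you may credit direct binding, when the deletion could have changed the cells' differentiation or metabolism.

Take the second option. Quinolinate is the probable cause of a CD206 rise that takes nine or ten days, and the working model has it acting on NMDA receptors, lowering Foxo1 and derepressing PPARγ. Compare vehicle, kynurenine and quinolinate, with both metabolites at 20 µM, around days six and ten. The product should act first. Then make the decisive comparison by repeating all three with UPF648, an inhibitor of kynurenine 3-monooxygenase, using your instrument time to confirm that quinolinate falls in cells and medium. Kynurenine should fail while quinolinate still works. AhR may yet contribute, but the mice become the priority only if your cells make no quinolinate or respond despite a verified block.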